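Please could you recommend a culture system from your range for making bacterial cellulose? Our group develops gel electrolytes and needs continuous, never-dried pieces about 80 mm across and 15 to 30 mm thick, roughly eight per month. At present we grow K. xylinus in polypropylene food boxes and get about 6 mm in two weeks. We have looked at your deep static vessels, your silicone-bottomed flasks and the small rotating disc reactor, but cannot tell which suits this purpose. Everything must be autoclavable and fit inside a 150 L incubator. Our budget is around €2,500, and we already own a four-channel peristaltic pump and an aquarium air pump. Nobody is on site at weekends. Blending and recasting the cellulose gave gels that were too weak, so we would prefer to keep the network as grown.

I'd choose the deep static vessels, fed from above with your pump, because pellicles grow at the top and starve as they thicken. Add a mesh anchor, since even small feeds can sink a floating pellicle and create unbonded sheets.

1. Use four vessels about 200 mm wide, each yielding three discs. Confirm price, shelf fit and autoclavable ported lids before ordering.
2. Fix stainless steel mesh at the surface of 15 mm of medium and grow a 3 mm pellicle into it at 28 to 30 °C. Choose roughly 1 mm openings, as much finer mesh won't grip and coarser loses more at harvest.
3. Using a timer to cover weekends, drip about 30 mL per vessel daily over several points.
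4. Pass filtered, humidified air through the headspace.

Allow four to six weeks, checking the first batch for delamination. Reaching 30 mm depends on your strain. Silicone-bottomed flasks better suit thin membranes, while rotating discs give looser, weaker gels.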